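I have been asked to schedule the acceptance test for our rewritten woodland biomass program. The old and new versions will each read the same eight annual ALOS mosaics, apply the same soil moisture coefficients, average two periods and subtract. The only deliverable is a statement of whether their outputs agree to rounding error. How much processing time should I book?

Differencing images stitched from several dates makes me think of path stripes. In these mosaics they can survive a moisture correction, probably partly because the provider has already adjusted the data. For a biomass estimate, I would need time to screen every early–late pair and downweight outlying acquisitions.

But stripes mislead only when someone reads them as changes in trees. Here I am subtracting one program's output from the other's. Any stripe enters both identically and cancels if the code agrees, so it cannot produce a false mismatch.

I will book one ordinary run of each version and a pixel-by-pixel comparison, with no screening stage.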